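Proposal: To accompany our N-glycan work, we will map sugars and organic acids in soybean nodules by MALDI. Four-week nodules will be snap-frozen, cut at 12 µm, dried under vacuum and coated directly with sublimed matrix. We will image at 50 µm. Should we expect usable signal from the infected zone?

Review: Unfixed nodule sections catch my eye, because a target that must withstand washing and then be enzymatically released can be lost or left inaccessible. One or the other probably explains why such sections can give no N-glycans. Both explanations, however, need steps that this plan lacks. Nothing is washed, and these metabolites need no enzyme. Expect usable signal from the abundant ones.

Formalin fixation, paraffin embedding and drying directly after acidic retrieval are the default for your PNGase H+ glycan work, where labs' mixed results call for a pilot. The solvents would extract the metabolites you want here, so keep these sections frozen and proceed as written.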